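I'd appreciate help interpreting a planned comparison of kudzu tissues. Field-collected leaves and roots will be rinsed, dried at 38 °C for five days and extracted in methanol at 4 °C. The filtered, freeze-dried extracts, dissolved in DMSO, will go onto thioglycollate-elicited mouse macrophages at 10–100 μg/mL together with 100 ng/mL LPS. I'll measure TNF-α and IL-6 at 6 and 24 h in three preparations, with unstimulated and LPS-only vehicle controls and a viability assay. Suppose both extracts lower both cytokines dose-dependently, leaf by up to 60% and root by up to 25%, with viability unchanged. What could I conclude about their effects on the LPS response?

You could conclude that both extracts suppress LPS-induced TNF-α and IL-6 release at non-toxic concentrations, and that the leaf extract is more effective per unit mass over this range, provided the difference holds across your three preparations.

The effect grows with dose and appears in two cytokines, the vehicle controls account for DMSO, and unchanged viability means that the fall isn't explained by having fewer living cells.

Field-collected tissue does carry microbes, so it is natural to wonder whether endotoxin or the plant's own constituents stimulate the macrophages. However, that would tend to raise cytokines, whereas you see a fall. Contaminating endotoxin would also add little to 100 ng/mL LPS, which is already at or near a maximal stimulus for these cells. For the same reason, extra endotoxin in the root extract is an unlikely explanation for the gap between 25% and 60%. It could lower the response by inducing tolerance, but that requires exposure hours beforehand, and you are adding extract and LPS together. Stimulation by the extracts therefore doesn't threaten your reading.

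Report that the methanolic leaf and root extracts dose-dependently reduced LPS-induced secretion of both cytokines, by up to 60% and 25% respectively, without loss of viability. This describes the net activity of each extract, and identifying the compounds responsible and where they act would be the next stage of the work.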